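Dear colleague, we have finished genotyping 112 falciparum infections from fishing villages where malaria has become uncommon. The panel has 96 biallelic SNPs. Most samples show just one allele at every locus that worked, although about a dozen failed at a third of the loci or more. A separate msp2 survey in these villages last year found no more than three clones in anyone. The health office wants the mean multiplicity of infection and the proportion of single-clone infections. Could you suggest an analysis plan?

First, cap maxCOI at 3, your independently supported local maximum, when running THE REAL McCOIL's categorical method, and set M0 to 2. Leaving headroom up to 15 or 20 can give entirely homozygous samples enormous estimates, distorting both figures you need. Your patchy dozen and any samples rich in minor alleles are most exposed.

Next, since this guidance comes from simulations, try other caps and starting values and compare every sample, including those called single-clone. Homozygous samples that shoot upward are artifacts. Relax the cap if samples at 3 are heterozygous enough to suggest more clones.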